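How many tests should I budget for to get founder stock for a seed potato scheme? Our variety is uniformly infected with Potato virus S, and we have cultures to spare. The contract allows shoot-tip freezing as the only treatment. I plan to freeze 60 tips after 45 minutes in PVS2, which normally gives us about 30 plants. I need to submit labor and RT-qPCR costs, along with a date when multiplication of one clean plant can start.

Budget for far more dissection and fewer tests. Your present plan could buy 30 positive results, because an exposure giving good recovery probably keeps infected cells alive.

Cost the job around a greatly prolonged PVS2 step that leaves about 3–5% shoot regrowth after freezing. Include a preliminary run at 120, 135 and 150 minutes at 22°C to locate that point. Do not economize with an intermediate time, a very brief soak or omission of the nitrogen, as none is likely to deliver clean stock.

Multiply the regrowth fraction by the clean fraction to get y. You need ln(0.05)/ln(1−y) tips for a 95% chance of a founder. Assuming 4% and one third gives about 225, so quote for 300. That means about a dozen plants to test at three months, plus retests of negatives after three greenhouse months.

Multiplication can therefore begin no sooner than six months after the main freeze, with the preliminary run before that. These yields are poorly established, so reserve money for a repeat and revise y from your own results.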